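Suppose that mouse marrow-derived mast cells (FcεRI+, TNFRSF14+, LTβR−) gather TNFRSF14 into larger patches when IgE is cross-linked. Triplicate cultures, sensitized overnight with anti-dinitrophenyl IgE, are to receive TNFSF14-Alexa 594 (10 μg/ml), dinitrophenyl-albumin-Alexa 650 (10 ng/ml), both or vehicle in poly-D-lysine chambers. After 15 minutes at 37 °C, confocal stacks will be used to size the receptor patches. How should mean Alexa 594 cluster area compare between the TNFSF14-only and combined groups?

I'll follow the Alexa 594 from the medium to the measured patch. The ligand could stay in solution, stick to the coating or bind cells. Free ligand gives diffuse background, and material on the glass can be excluded in the stacks. Could it mark something other than TNFRSF14? These cells lack LTβR, and mice lack the decoy receptor DcR3. Nonspecific binding would have to be both substantial and patchy to dominate, which seems unlikely with the specific receptor present.

Once bound, trimeric TNFSF14 can gather receptors itself, but both groups get the same dose, so that sets the baseline. Some complexes may enter endosomes within 15 minutes. To erase the difference, uptake would have to remove the large patches preferentially and almost completely, which I doubt over this interval.

Finally, some Alexa 594 excitation could pass to Alexa 650 by energy transfer. That requires separations of a few nanometres, and the antigen is a thousandfold scarcer by mass, so I expect little dimming.

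I expect mean Alexa 594 cluster area to be larger in the combined group than with TNFSF14 alone. Patches below the optical resolution will all look similar in size, so the measured increase may understate the real one.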